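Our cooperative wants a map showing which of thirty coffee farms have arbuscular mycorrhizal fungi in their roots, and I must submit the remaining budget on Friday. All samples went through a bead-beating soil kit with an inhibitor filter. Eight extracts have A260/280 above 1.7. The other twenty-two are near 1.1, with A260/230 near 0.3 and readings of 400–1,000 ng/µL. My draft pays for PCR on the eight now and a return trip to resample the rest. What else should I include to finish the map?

Hold the return trip and budget for PCR on all thirty extracts, because you probably already have the DNA for your map. Coffee-root compounds can ruin absorbance ratios without inhibiting polymerase at working dilution. Extracts from a kit with inhibitor removal can amplify at ratios like yours, and resampling similar roots may simply reproduce those ratios. Mapping only the eight would leave most farms blank for no good reason.

1. Before Friday, dilute every extract by its reading divided by 20, so that one reading 800 ng/µL is diluted 40-fold. The readings probably overstate the DNA, but a short, multicopy target needs very little.
2. Set up 25 µL Taq reactions containing 2 µL of diluted extract and 1 µM each of AMV4.5NF and AMDGR, along with a no-template control.
3. Cycle 35 times through 95 °C for 45 seconds, 58 °C for 45 seconds and 72 °C for 60 seconds.
4. Mark a farm positive if it gives a distinct band near 300 bp and the control is blank. Disregard faint, much smaller products, which are probably primer dimers.
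5. Repeat failures with more and less template, and with a spike of amplifiable DNA. Mark a farm unresolved if the spike is suppressed. If the spike works but the sample never does, mark it not detected, since target may be scarce.
6. Cost new sampling only for unresolved farms with no roots left, and reserve money to confirm band identity by sequencing.

For any repeats, grind about 250 mg of fine roots in liquid nitrogen and stay with the kit, adding buffer as needed. CTAB can give slightly better ratios yet no band. Predigestion with proteinase K and β-mercaptoethanol improves purity, but has no demonstrated detection benefit.

Support for this approach is narrow, which is why your own run should precede the budget. Weak colonisation might be missed, and mapping abundance or community composition would need separate validation.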